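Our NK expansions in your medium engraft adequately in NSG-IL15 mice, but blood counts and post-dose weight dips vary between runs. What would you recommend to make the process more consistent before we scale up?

I would first standardise the state of the cells at injection, since activation affects both persistence and tolerability. Fix the harvest day, split to a set density (around 0.5 to 1 million/mL in flasks), and keep the last medium change a constant 48 hours before harvest. If you expand on feeders with IL-15 and IL-21, try washing then and reseeding without any cytokines, so the cells arrive less activated and cause smaller dips. Results vary between labs, so check viable yield, weights and engraftment against fed cells first. At harvest, wash three times, dose by viable NK count, and inject within an hour or two.

Donor variation is the other big factor. Bank aliquots from two or three good donors, and reserve single lots of medium, serum, cytokines and any feeders. Set release criteria, such as at least 85% viability, 90% NK cells and under 1% T cells, plus endotoxin and mycoplasma checks. Record overnight IFN-gamma release to see whether it predicts the dips.

Match mice for age, sex and weight. If you irradiate, fix the dose and interval, typically 1 to 1.5 Gy one to four days before, or try omitting it. Weigh at the same hour and bleed on fixed days, using counting beads because percentage chimerism shifts with mouse leukocyte numbers.

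Before scaling, run one donor three times in the intended vessel, with vehicle controls and a frozen reference batch in each cohort. If the reference varies too, look at the mice or assay. If only new batches vary, look at culture, and consider dosing from one large cryopreserved lot after overnight recovery. Avoid re-expanding that lot, which may reduce engraftment.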